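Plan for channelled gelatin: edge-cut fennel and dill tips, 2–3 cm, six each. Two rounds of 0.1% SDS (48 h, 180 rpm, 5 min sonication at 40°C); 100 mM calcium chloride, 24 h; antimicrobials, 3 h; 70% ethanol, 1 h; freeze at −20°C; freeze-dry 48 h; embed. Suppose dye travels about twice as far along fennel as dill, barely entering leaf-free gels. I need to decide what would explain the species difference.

SDS removes membranes and cell contents but leaves the cellulose walls and lignified xylem. Once the leaf is embedded, dye enters at the cut edges and follows the veins and emptied tissue spaces, travelling further where these are wider, more continuous and more direct.

Could the processing have collapsed these routes, particularly in dill? It would have to crush or sever the veins along the strands. Dilute SDS and five-minute sonications are mild for reinforced xylem, and freeze-drying avoids most of the shrinkage of air-drying. Ice may tear some soft tissue, but these are closely related, similarly built leaves receiving identical treatment. Dye also travels along both while barely entering plain gel, so a conducting path remains in each.

The likeliest explanation is therefore leaf architecture, with fennel providing a lower-resistance route through wider or longer uninterrupted channels. Dye distance alone cannot say which feature contributes most, though cross-sections and branch spacing would help identify it. Fennel is the better choice for carrying fluid into these gels.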